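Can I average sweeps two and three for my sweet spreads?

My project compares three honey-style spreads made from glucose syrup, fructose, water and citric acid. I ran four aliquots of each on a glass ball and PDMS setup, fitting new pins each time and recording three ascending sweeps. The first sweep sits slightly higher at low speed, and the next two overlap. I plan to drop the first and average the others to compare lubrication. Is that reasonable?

Best answer: Consecutive sweeps all rub the same portion of food, so later ones represent the product only if sliding leaves it intact. That can fail with emulsions such as cheese spread. Their fat droplets appear to merge into a lasting film, which reduces friction by an amount that depends on the recipe. For those foods, you would report first sweeps from fresh aliquots and use the rest to assess shear stability.

Your ingredients, however, make a solution of sugars and acid in water. There are no fat droplets to merge and no emulsion to break. A slight initial drop that then levels off is what you would expect from new pins settling in, and keeping the first sweep would only add that surface effect to your comparison.

Go ahead with your plan. Average sweeps two and three at each speed within each aliquot, then report the mean and standard deviation across the four aliquots. Apply the same rule to all three spreads, and state in your methods that sweep one served as running-in.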